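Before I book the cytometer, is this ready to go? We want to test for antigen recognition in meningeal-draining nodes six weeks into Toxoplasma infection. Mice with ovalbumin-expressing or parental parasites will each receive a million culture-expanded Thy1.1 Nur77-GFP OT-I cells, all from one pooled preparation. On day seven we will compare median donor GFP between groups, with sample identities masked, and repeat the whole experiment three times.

Variation between cell cultures would be the usual criticism, but your pooled preparation gives both groups the same starting material.

I would pause over resting everything on a reporter in cells with a long and complicated history. An indicator's good record in short, clean experiments does not guarantee that it discriminates after culture, transfer and days in an inflamed animal. If it does not, replication merely reproduces the blind spot.

For you, that means expanded OT-I cells can show the same GFP in both infections on day seven while responding to ovalbumin. Residual signal from culture, induction without antigen and decay after an earlier encounter are all possible, and none is established. This is known from only one model and time point, but they are the ones you propose. You could get three consistent negatives and abandon a correct hypothesis.

Change the primary readout to dye dilution before you start. Give the cells CellTrace Violet once expansion is finished, immediately before injection. Identify them by Thy1.1, since the most divided will have no dye left, and use host CD8 cells to mark complete dilution. Expect something like half of recovered donors in that gate with antigen and a tenth without. Keep your parental group, because distant nodes can be as positive as draining ones. Call the response antigen-dependent if dilution reliably exceeds the parental value, with experiment as a block.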